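**Comparing serine synthesis in galactose-grown cells**

In galactose-grown HAP1 cells, a 10- or 30-minute pulse of [U-¹³C₆]glucose reveals the serine synthesis block caused by losing NAXD. Knockout and control cells label 3-phosphoglycerate (3-PG) well and similarly, but the knockout labels phosphoserine and serine less. It accumulates NADHX, a damaged form of NADH that inhibits phosphoglycerate dehydrogenase, the step after 3-PG.

Glucose looks like the wrong tracer, because knockout cells grown on it show neither the raised 3-PG nor the depleted phosphoserine seen on galactose. Yet the pulse labels 3-PG better than a day of ¹³C₅-glutamine, which detects the block but puts only limited label into this precursor. Bench experience also suggests you should expect slow growth on ¹³C₆-galactose.

The pulse may be too brief to undo the galactose-adapted state, but this hasn't been shown. The lines may also respond differently to sudden glucose, so the labeling gap need not match the size of the defect on galactose alone.

A workable setup is to seed six-well plates with 250,000 control or 500,000 knockout cells per well, so that numbers match at harvest. After 24 hours in IMDM, wash with warm PBS and switch to glucose-free DMEM with 25 mM galactose, 4 mM glutamine and 10% nondialyzed fetal bovine serum. About 72 hours later, spike the tracer into the existing medium. The best dose isn't established, so pilot it.

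After the pulse, wash with warm 100 mM HEPES for ion chromatography, or PBS otherwise, and extract with 4:1 methanol/water at −20 °C. Measure 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS. After natural-abundance correction, calculate each fully labeled fraction as M+3 divided by the sum of M+0 through M+3.

To check, measure pools and labeling in each line, unpulsed and at both times.

- If 3-PG labels well and equally, and product labeling matches unpulsed pools, proceed.
- If 3-PG labeling is low or unequal, adjust dose or time.
- If pool differences fade or contradict labeling, try shorter pulses or glutamine.
- If you can't check, interpret labeling qualitatively.

Whether the pulse works in other cell types, for other defects or beyond 30 minutes isn't established. Tracing a nutrient already in the medium remains right when you need to know where serine's carbon comes from during growth on galactose. To compare NAXD-deficient HAP1 cells with controls, use the glucose pulse, and elsewhere let the check decide.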